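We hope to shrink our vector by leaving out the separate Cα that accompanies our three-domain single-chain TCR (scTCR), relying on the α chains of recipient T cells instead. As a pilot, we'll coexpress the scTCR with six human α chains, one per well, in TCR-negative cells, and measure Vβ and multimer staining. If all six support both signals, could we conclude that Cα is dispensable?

No. Your pilot gives the scTCR exclusive access to something it would later have to fight for. Whenever a shared partner is tested with its main claimant removed, the weaker claimant does unrealistically well.

In recipient T cells, that main claimant is full-length β. Nearly any lone α rescues an scTCR in TCR-negative cells, but adding β can remove about four-fifths of the signal, or all of it. You could build the smaller vector and get very little receptor. The rescue you would be relying on is also mispairing, and this pilot can neither recommend nor condemn a construct for it.

Repeat the wells with a nonparental β from a different Vβ family, with and without Cα. Compare multimer binding to see what Cα contributes under competition.

Then find out whether α merely lends its constant domain or also replaces Vα, which could create new specificities. Make a CDR3α mutant that, with Cα, reaches the surface without binding multimer. Binding restored by intact parental α demonstrates replacement. Judge each vector design by how much of that survives β, and Cα where supplied, and confirm in primary T cells.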